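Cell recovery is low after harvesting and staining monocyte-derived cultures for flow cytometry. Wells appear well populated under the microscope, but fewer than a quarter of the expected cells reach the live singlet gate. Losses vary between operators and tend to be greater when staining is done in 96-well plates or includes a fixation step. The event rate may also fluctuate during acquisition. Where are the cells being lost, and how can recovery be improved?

Most are probably being lost during washes, given the dependence on operator, plate format and fixation. To confirm, count cells after harvest, staining and fixation, using counting beads, and inspect the harvested wells.

1. Pellets are easily discarded, especially after fixation. Use polypropylene V-bottom plates and spin for 5 minutes at 400 g before fixation and 800 g afterwards. Minimise washes, and have everyone flick once or aspirate leaving about 20 µL. If losses persist, switch to low-binding tubes.

2. Cells may still be attached to the culture wells. Incubate in cold PBS with 2 to 5 mM EDTA for 15 to 20 minutes, pipette gently, and pool with the floating cells. For stubborn macrophages, use Accutase after checking that your epitopes survive.

3. Clumping would explain the uneven event rate. Use calcium-free buffer with 0.5% BSA and 2 mM EDTA, resuspend fully before adding fixative, and filter through 70 µm mesh just before acquisition. Gaps in a plot of scatter against time suggest blockages.

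4. Cells may be dying or falling outside your gates. If total counts hold up, check the threshold and each gate, since these large cells can run off scale and fixation shifts scatter. Apply fixable viability dye before fixing, and harvest more gently if many are dead.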